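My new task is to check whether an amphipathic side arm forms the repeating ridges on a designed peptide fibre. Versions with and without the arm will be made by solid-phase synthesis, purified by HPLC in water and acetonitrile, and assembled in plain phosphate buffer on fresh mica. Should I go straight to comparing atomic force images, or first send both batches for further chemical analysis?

I would be identifying something by its look, and foreign matter can imitate a look. Dust does so in gas detectors, producing spots that get counted as radioactive grains.

The arm reminds me of recombinant septins, whose periodic clusters are probably lipid acquired from E. coli. Deleting a domain there also removes whatever it holds, so each construct needs a lipid assay.

But cargo needs a source. These peptides will never encounter a cell, a membrane or a detergent, so there is no host lipid to bring along. I'll go straight to the microscope, scan both versions at the same concentration and force, and see whether the ridges go with the arm.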